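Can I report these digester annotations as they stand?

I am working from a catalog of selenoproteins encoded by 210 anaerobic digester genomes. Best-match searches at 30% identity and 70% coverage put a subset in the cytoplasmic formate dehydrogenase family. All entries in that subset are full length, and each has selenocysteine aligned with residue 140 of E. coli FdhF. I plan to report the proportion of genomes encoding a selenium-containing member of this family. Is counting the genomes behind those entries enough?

Yes, it is. Count each genome with at least one of those entries once, and divide by 210.

Best-match counts become unreliable when the candidate pool can contain relatives that have the enzyme's fold but no molybdenum or tungsten cofactor. In a search of whole proteomes, the complex I subunit NuoG can be labeled cytoplasmic formate dehydrogenase, and supplying NuoG references does not reliably prevent it. An overall similarity score barely registers the missing metal ligand, so that position would have to be examined in all the hits.

Your description already settles this. Residue 140 of FdhF is the selenocysteine that coordinates molybdenum, and every sequence you are counting has selenocysteine at that position. NuoG lacks this ligand, so your subset needs no further screening for it.

Go ahead with the wording you proposed. It correctly limits the figure to selenium-containing family members, since a selenoprotein catalog leaves out the cysteine versions. As with any genome annotation, it describes what is encoded and does not establish what reaction runs in the digester.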